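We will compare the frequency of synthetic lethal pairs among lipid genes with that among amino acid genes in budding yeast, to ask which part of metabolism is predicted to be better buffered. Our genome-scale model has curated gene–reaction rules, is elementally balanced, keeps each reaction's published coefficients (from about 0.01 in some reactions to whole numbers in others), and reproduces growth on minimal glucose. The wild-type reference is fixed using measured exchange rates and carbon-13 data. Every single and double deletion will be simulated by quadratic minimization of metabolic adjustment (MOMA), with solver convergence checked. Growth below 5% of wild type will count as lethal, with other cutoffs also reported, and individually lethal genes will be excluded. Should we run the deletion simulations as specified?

The usual weak points look covered. Curated gene rules handle isoenzymes, the measured reference avoids an arbitrary wild-type optimum, and excluding single lethals keeps them from inflating the pair counts. With convergence checked, you should get the true minimum. But what exactly is being minimized?

MOMA adds up squared flux changes with equal weights, which makes sense when a unit of flux means something comparable in every reaction. Your coefficients run from about 0.01 to whole numbers, as published. Suppose I multiply a whole reaction by 0.01. It's the same chemistry and still balances, but its flux must be a hundred times larger to move the same material. The same physical adjustment now costs ten thousand times as much. So the solver may sacrifice growth to avoid a perfectly usable bypass, or preserve a flux merely because its number is large.

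Would that wash out between your groups? I can't assume so. Fractional coefficients are natural in lipid reactions written over mixtures of acyl chains, while amino acid reactions mostly use small integers. I haven't seen where yours fall, but the distortion could follow the very division you're comparing. The carbon-13 data fix the starting point without fixing the distance measure, and other cutoffs just reclassify the same distorted solutions. Even the list of excluded single lethals could shift.

We could rescale the reactions, but some fractions may be real composition, and a pathway lumped into one step would still be penalized differently from one written as ten. Maximum achievable growth has neither problem, because rescaling or equivalent lumping leaves the feasible growth range unchanged. It describes capacity to compensate rather than the immediate response to deletion, but that suits a question about buffering against lethality.

So I wouldn't run it as specified. Call both single and double lethals by maximizing growth with flux balance analysis, using your measured uptake rates as limits and the same cutoffs, and base the lipid versus amino acid comparison on those calls.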